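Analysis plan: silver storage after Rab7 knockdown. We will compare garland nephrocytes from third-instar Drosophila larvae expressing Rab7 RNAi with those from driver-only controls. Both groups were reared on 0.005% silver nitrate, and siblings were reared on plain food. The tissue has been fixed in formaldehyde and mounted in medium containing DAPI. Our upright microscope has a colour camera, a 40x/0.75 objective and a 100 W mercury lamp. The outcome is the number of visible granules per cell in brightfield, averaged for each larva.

The DAPI in the mountant matters, because viewing nuclei would irradiate some cells more than others. Silver inclusions may start out yellowish and hard to count, and UV browns them permanently. Withholding UV could therefore undercount control granules and mask a defect. We will expose all samples deliberately and equally.

A spare silver-fed control will be photographed at 0, 5, 10, 20 and 40 cumulative seconds through the DAPI cube. We will adopt the earliest time after which darkening stops, expecting roughly 10 seconds, although this is not an established optimum.

Each cluster, including apparently empty ones, will be located in brightfield, exposed for that time and photographed in brightfield as a focus stack. Objective, attenuation and fluorescence field diaphragm will stay constant, and exposed areas will not overlap. Camera settings will be fixed on a developed control. Plain-food siblings will be treated identically and should lack brown granules.

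We will not convert darkness into silver content, since proportionality is unproven. Any deficit will be followed up with a short fluorescent dextran pulse to help separate poor uptake from poor lysosomal delivery.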